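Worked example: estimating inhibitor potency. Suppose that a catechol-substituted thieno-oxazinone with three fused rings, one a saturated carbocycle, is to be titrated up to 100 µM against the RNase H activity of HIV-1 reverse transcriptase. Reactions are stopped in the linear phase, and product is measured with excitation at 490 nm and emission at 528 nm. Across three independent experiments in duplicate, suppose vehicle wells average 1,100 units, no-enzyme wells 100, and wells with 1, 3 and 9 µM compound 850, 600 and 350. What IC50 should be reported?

The IC50 should be reported as about 3 µM.

Subtracting the no-enzyme background gives an uninhibited signal of 1,000 units. The wells with 1, 3 and 9 µM compound retain 750, 500 and 250 units, corresponding to 25%, 50% and 75% inhibition. Because the reactions were stopped in the linear phase, these signals are proportional to rates. All three points fit the relation activity = 1/(1 + [I]/IC50), with an IC50 of 3 µM and a Hill slope of 1.

Could the compound's own fluorescence be adding to the signal? It would need to absorb appreciably at 490 nm, but the saturated ring adds no conjugation, and a thieno-oxazinone bearing a catechol should absorb mainly in the ultraviolet. It would also have to rival a fluorescein-type reporter at only a few micromolar. That is unlikely, and the readings show no sign of the flattening that added fluorescence would cause as concentration rises.

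Fit the full titration from each experiment separately, and report the geometric mean of the three IC50 values with their spread.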